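Can a model fit well with a piece missing? Neutron scattering from oil and water mixtures is usually fitted with one blurred boundary between the liquids. With sugar surfactants, the curve can look fine while the boundary area comes out too large, probably because their bulky heads form a layer that the model lacks. What is left out gets counted as something else.

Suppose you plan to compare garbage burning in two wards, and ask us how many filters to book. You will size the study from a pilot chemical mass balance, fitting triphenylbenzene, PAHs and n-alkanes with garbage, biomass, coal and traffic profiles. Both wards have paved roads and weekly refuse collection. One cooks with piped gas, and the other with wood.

Gas is your missing layer, and garbage carbon, like the area, is free to swell. It probably does so by taking over PAHs that gas emitted. Because the wards cook differently, the pilot could show a gap that is partly artificial, and you would book filters to confirm it. Replication won't remove that bias.

Unlike the extra layer, your missing piece is easily supplied. Fitting triphenylbenzene is no substitute: sparse evidence indicates that omitting gas at 1–2% of organic carbon can multiply garbage by 1.3–1.7, lowering unapportioned carbon while fit statistics barely respond. Run the pilot with a gas profile, repeat it without to see the shift, and calculate your filter numbers from the difference and scatter in the run that includes gas.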